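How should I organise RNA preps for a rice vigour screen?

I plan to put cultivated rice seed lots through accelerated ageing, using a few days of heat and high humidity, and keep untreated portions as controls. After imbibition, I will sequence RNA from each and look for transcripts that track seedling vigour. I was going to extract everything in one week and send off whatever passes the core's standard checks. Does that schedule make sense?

Seeds that germinate perfectly well can give a reduced RNA Integrity Number (RIN). This happens in a strongly dormant red rice: after 16 weeks of dry storage at 30 °C, imbibed seeds score around 6–7, some two units under dormant seeds kept frozen. Humid ageing of cultivated rice is a different treatment and can kill seeds, so you will have to measure whether you get a gap and how large it is. If you do get one, sending only the samples that pass at 7 or 8 could eliminate the aged group.

I would change the schedule as follows.

1. Ask the core now to accept RINs near 6.
2. Extract a few aged and untreated samples side by side, imbibed exactly as planned. Save some frozen powder, and test germination on seeds from the same portions.
3. If the aged samples score lower, extract the saved powder from both treatments by a different method designed for starchy seeds. Tight replicates and good controls cannot exclude damage during extraction of the aged material.
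4. If that restores the RIN, switch every sample to the new method. In that case, or if there was never a gap, the standard cutoff is fine.
5. If aged samples stay around 6–7 while controls stay high, keep them and build all libraries identically. TruSeq RNA with 1 µg of total RNA per sample works at that quality in red rice. Much lower scores would need their own library trial.
6. Compare the number of detected transcripts, the most abundant transcripts and sample clustering. Then examine coverage along each proposed marker, since single transcripts may be biased even when libraries look alike.
7. Publish the RINs and germination percentages, stating that any persistent RIN difference is confounded with ageing treatment.

Give your extraction week to the pilot, and book the full run once it has settled the method.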